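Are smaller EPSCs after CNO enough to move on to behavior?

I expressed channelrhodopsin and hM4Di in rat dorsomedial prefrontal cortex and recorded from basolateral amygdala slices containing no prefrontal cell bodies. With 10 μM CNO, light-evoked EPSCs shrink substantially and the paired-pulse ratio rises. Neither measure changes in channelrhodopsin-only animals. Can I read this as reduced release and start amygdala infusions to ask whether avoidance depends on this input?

Yes, that is the right reading, and you can start.

A shrinking EPSC would upset your plan if you were using the Gq-coupled receptor hM3Dq to strengthen the projection. Although that receptor excites cell bodies, activating it on terminals can weaken transmission, so a supposed activation group could be partly inhibited. Support for this is limited and laboratories disagree. If you ever add such a group, check the direction by recording EPSCs before and during CNO at that synapse.

Your receptor is hM4Di, which couples to Gi and is meant to reduce release. The smaller current is therefore the intended effect. The higher paired-pulse ratio, meaning the second amplitude divided by the first, points to a presynaptic change. Your unchanged controls argue against CNO acting independently of the receptor.

Report each cell's change as 100 × (CNO − baseline)/baseline. Then run the standard four groups, giving either CNO or vehicle to both hM4Di and control rats. Verify cannula placement and track locomotion, since altered movement could be mistaken for altered avoidance.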